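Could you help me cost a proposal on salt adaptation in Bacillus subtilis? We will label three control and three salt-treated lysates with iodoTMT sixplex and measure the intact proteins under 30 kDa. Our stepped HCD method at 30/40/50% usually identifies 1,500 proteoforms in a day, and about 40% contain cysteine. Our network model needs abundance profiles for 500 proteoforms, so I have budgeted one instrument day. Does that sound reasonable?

Budget more time and change the acquisition. Energies that sequence whole proteins free few reporters, so only about a quarter of your tagged identifications may give complete profiles: 1,500 × 0.4 × 0.25 = 150.

Instead, acquire both CID at 25% for identification and HCD at 80% for quantification on each precursor. Allowing for fewer identifications and roughly 60% completeness, expect 1,050 × 0.4 × 0.6, or about 250. Reaching 500 will probably require fractionating the pool and about a week of acquisition. These estimates may vary between instruments, so measure completeness in a pilot before submitting.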